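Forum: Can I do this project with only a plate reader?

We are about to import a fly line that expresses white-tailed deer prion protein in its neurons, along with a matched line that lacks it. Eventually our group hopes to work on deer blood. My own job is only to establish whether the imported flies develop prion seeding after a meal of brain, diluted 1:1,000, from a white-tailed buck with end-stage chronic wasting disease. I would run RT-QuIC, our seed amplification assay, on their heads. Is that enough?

Use RT-QuIC on the heads, just as you propose. It measures the thing you want to know, and it works for the material you are feeding.

There is a situation in which it fails. Flies with deer prion protein that eat blood from deer with chronic wasting disease lose climbing ability faster and die sooner, yet their heads remain negative. Anyone screening blood has to follow climbing and survival. Brain diluted beyond the assay's reach can also harm flies without giving a signal. Your inoculum, however, is end-stage deer brain at one part in a thousand. The fly-head test picks up that kind of material at around one part in ten billion, so you have a very wide margin.

Here is the procedure.

1. Raise both lines to the third larval instar under the same conditions.
2. Dilute the buck's brain homogenate 1:1,000 in buffered saline. Prepare uninfected deer brain the same way, and set aside some plain saline.
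3. Put 250 microlitres of each preparation on the food of separate, replicate vials of each line. Handle the infected material last, under your usual prion containment rules.
4. As adults emerge, move them onto clean food. Keep them at 25 °C and change the food regularly.
5. At 40 days, collect equal numbers of heads from each group and homogenise them with separate disposable tools.
6. Run replicate RT-QuIC wells with your normal positive and negative plate controls, using your established fluorescence threshold.

Look for seeding in the transgenic flies given infected brain, with none in those given normal brain or saline. The line without the protein tells you whether material from the meal has simply carried over. If you get that pattern, report that the imported line develops seeding, and consider the job done.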